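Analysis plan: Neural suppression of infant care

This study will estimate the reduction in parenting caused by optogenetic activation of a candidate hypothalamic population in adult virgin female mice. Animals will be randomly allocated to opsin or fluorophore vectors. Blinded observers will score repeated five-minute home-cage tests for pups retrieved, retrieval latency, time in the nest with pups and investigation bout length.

Design. Females will remain pup-naive until testing, and both groups will receive identical laser ON, OFF and ON sessions one day apart. There will be no preceding baseline, screening or counterbalancing, because a single unstimulated first encounter can establish parenting that resists stimulation and biases the estimate towards zero. Evidence for this is limited to perifornical urocortin-3 neurons, so both orders will be piloted in separate animals if numbers permit.

Primary analysis. We will test the group-by-session interaction, accounting for repeated measures. We predict improvement in controls and a deficit in stimulated females mainly during the second ON session. Neither a null first session nor an absent overall group effect will count as failure. Non-retrievers will contribute censored latencies.

Effect size. For fraction retrieved and fraction of time in the nest with pups, we will calculate d = OFF − second ON and subtract the control mean from the opsin mean.

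Checks. We will examine control improvement, locomotion, viral expression, fibre placement and OFF-session group differences, since carryover would shrink d. Acute and cumulative effects will not be distinguishable.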